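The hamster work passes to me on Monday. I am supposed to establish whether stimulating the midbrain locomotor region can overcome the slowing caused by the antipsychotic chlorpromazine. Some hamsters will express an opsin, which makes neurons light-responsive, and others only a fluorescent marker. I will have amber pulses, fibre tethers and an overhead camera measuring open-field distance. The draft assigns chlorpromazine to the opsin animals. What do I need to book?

I need drug sessions for the marker-only hamsters too. Mice lacking any opsin move more during pulsed green light to the ventral hippocampus when given 1 mg/kg raclopride, a dopamine blocker, though they don't when undrugged. I can't assume that carries over to hamsters, but if it does, this draft would have me announcing a false rescue.

My first booking is two chlorpromazine sessions per marker-only animal, tethered both times, with laser and no-laser order counterbalanced. I'll compare the same minutes. If the laser brings more of a rise or less of a fall, I'll try covering the connectors and repeat. If both sessions climb alike, I'll treat that as drift, vary light onset and keep comparisons time-matched. Flat, matching sessions with tight intervals would make the concern negligible.

Either way, both groups then get drug and vehicle, counterbalanced, with equal light and prior exposure. I'll score light-on minus baseline metres per minute, since percentages flatter slow starters, and estimate the opsin-minus-control difference for each treatment. I'll write "rescue" only if its confidence interval under chlorpromazine sits above zero.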